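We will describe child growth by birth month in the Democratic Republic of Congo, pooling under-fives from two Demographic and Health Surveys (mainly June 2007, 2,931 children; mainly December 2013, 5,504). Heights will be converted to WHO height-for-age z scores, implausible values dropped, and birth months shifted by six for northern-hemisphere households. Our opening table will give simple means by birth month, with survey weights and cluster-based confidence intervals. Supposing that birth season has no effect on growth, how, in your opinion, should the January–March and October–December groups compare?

Equal means would be expected only if the groups were comparable in age. Height-for-age z scores in this setting typically fall steeply over the first two years and then stay low, and when fieldwork is concentrated in time, birth month determines age at measurement.

In December 2013, children born in October–December were about 0–2 months past a birthday, whereas those born in January–March were 9–11 months past one. Across five annual cohorts, the January–March group was therefore about nine months older. In June 2007 it was about three months younger. The later survey supplies 65% of the children, so pooling leaves January–March roughly five months older, depending on the weights. The hemisphere shift only dilutes this, since the same calculation for northern households gives about one month in the same direction. With an overall gap near four months and a decline of roughly 1.5 to 2 z units across the age range, the resulting difference is roughly 0.1 z.

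Misreported birth months could add to it. When the year is right but the month is guessed, children assigned to early months tend to be younger than recorded and look short, while those assigned to late months look tall. This could plausibly contribute another tenth or so, partly offset by the northern shift. Dropping implausible scores removes few such errors, and neither weights nor clustered intervals correct either bias.

January–March should therefore look shorter for age than October–December, by roughly 0.1 to 0.2 z and possibly more, even with no seasonal effect. The table should show mean age and survey-specific results alongside means adjusted flexibly for age in months and for survey. Because age adjustment will not repair wrong dates, the comparison should also be checked among children with documented births.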